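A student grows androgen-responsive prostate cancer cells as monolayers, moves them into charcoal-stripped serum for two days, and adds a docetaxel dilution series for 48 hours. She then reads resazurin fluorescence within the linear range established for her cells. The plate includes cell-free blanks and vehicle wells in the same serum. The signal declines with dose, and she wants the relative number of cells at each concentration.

Each viable cell converts resazurin into fluorescent resorufin. Within the linear range, a well therefore gives F = B + k × N × q, where B is background, N is cell number, q is dye reduced per cell during the incubation, and k is an instrument constant.

Subtracting background and dividing by vehicle cancels k:

(F_drug − B) / (F_vehicle − B) = (N_drug / N_vehicle) × (q_drug / q_vehicle).

The left side equals relative cell number whenever treatment leaves q about the same. That condition can fail in androgen-deprived monolayers given abiraterone acetate or enzalutamide. Those anti-androgens appear to raise q, lifting fluorescence without adding DNA, and blanks miss the change because their N is zero.

This plate received docetaxel, with which fluorescence and DNA fall together. The ratio of q values can be taken as roughly one, leaving:

Relative cell number ≈ (F_drug − B) / (F_vehicle − B).

She should apply this ordinary calculation using her stripped-serum vehicle, fit the dose-response curve across independent repeats, and read the decline as fewer viable cells.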